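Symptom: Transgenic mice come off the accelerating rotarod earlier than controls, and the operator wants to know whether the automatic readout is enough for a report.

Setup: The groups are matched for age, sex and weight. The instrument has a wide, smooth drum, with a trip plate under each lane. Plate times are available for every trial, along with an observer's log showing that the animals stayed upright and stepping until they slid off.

The usual approach is to compare fall times, and its flaw is that they include any time spent gripping the drum and circling with it. Where mice do this, a difference in holding on can pass for poor coordination. You then need the time of the first passive rotation, the fall time and a rotation count from each trial.

Here the log shows stepping right up to the fall. Nothing was added by clinging, so the plate times already measure walking and can be used as they stand.

Action: Mark trials that reached the time limit, and add a faster ramp if there are many. Analyze latency by genotype and sex, treating trials as repeated measures within each mouse. Give the genotype difference with its confidence interval, and assess learning separately from the change over trials.

Reporting: Describe a reliably shorter latency as consistent with impaired coordination, and mention that the animals did not ride around the drum. No extra scoring is needed.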